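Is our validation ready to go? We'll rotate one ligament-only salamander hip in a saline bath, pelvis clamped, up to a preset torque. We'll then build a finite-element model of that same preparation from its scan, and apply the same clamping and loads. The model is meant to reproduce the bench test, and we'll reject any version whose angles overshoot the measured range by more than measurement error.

Drying would be the usual worry with so small a joint, but the bath prevents it.

Rejecting whatever exceeds a measured range can go wrong when the range is carried over to other individuals or conditions. Living salamanders, for instance, can walk with about 20° more hip extension than cadavers show, perhaps through differences in anatomy or loading.

You carry nothing over. The model represents the very hip you measure, held the same way and stopped at the same torque, so none of those differences is available to excuse an overshoot.

Go ahead as planned. A cadaver range cannot set the ceiling for a living gait, but it is exactly the right standard for that cadaver under those loads. Compare the angles directly, and reject the versions that exceed your error margin.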